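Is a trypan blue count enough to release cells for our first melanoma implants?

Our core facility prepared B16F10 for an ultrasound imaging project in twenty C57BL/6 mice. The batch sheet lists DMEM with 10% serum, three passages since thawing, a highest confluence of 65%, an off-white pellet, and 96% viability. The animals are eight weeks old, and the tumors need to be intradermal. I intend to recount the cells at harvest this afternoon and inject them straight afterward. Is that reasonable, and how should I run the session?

That is reasonable for this batch. The time to distrust a good count is when B16F10 has been allowed to reach 80–100% confluence. Such cultures turn dendritic, spin down black, and establish tumors less reliably while still excluding the dye, so they need replacing with a new thaw. Your sheet shows a peak of 65%, which rules out that overgrowth, and off-white is the color you want. Three passages also falls within the usual three to five.

Run the session in the standard way, under your approved animal protocol.

1. Shave the injection sites before harvesting, so that the cells do not have to wait. Leave out any mouse whose skin is gray or black. That skin is thickened by active hair growth, and injections into it tend to leak.
2. Collect the cells, glancing at the pellet as you would at any spin, and do your recount. Proceed if viability is 95% or higher.
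3. Put the suspension on ice and finish injecting within an hour.
4. Deliver 2 × 10^5 live cells into the dermis of each mouse. Tug the skin gently afterward. A correctly placed bleb travels with it, whereas one that stays behind is too deep.
5. Measure on day 4. Expect mostly 2–4 mm tumors, with more than nine in ten mice above 2 mm. If you fall short, go back over injection depth, counts, viability, and the harvest record.
6. Decide now that tumors under 2 mm on day 4 will be excluded, and remove them before allocating any treatments. They seldom exceed 5 mm by day 12.

When booking the scanner, allow for diameters of roughly 5–15 mm on day 12, which is ordinary variation for sound cells. Nothing on the sheet calls for a replacement batch or a delay.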